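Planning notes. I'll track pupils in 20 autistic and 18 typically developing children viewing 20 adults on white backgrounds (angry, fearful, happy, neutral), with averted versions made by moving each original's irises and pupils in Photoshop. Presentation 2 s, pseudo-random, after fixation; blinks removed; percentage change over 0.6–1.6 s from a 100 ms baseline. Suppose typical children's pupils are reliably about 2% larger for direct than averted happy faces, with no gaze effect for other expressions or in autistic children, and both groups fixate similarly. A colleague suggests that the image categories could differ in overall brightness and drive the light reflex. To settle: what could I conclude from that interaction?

I'll start with my colleague's point, because 0.6 to 1.6 seconds is well within the light reflex, and 2% is only about 0.1 mm. Brightness could certainly contaminate a comparison between expressions, since smiles expose teeth and fear exposes sclera. My contrast, though, is between two versions of the same photograph, with the same skin, hair, teeth and background. Moving the irises mostly rearranges a tiny patch of light and dark. As a rough estimate, a 2% change in diameter needs a luminance change of ten percent or more, while my edit should alter the image mean by well under one percent. I can confirm that from the files.

Could local brightness matter, with a child fixating dark iris in one version and sclera in the other? The displacement is small, and the pupil pools light over a much wider area. I'd also expect any such effect to be strongest for wide, fearful eyes and to appear in both groups, given their similar fixation. Finding it only for happy faces in one group fits poorly with an optical explanation.

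I also notice that only the averted faces are edited, so they might look odd. But oddness should, if anything, enlarge pupils to those faces, which is the opposite of my result, and the same edit produces nothing for the other three expressions.

Provided the group by expression by gaze interaction itself holds, I can conclude that typical children's pupils are sensitive to whether a smile is directed at them, and that this sensitivity is reduced or undetectable in the autistic group under these conditions. Overall brightness is not a credible explanation. Greater arousal or attention to a directed smile is the likeliest reading, although pupil size alone can't tell me that the smile is rewarding, or that autistic children fail to perceive gaze direction.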